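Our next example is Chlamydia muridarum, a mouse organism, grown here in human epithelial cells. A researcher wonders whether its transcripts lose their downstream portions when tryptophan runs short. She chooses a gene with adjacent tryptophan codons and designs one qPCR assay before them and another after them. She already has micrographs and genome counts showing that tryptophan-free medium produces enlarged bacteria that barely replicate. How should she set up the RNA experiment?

Most people would reuse that medium and cite the stalled growth as validation, but that invites a false negative. In C. trachomatis, withdrawal can cause persistence and induce trpRBA around a hundredfold while ytgCR shows no polarity, that is, no downstream loss. Indolmycin or interferon-gamma does produce it. Presumably, leftover host tryptophan keeps some tRNA charged.

So she should block charging with indolmycin in tryptophan-free medium, starting at 120 µM, beside vehicle and replete cultures. She should confirm with interferon-gamma, titrated for her human cells. With primers of 95–105% efficiency, she then compares 2^(Ct5′ − Ct3′) across treatments.

Above all, she needs to see polarity somewhere in those samples. A drop in ytgD:ytgA against controls is the natural candidate, together with amplicons inside ytgCR. Remember that our knowledge of the treatment difference is thin and comes from one gene in serovar L2. She must pilot dose, timing and those controls in her own species. Until a control responds, a flat ratio in her gene leaves the question open.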